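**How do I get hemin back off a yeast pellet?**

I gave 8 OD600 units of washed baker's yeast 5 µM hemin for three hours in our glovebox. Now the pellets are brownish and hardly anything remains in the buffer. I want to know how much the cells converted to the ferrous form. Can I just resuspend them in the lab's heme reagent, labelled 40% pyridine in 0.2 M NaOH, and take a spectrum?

**Best answer:** That bottle would put 40% pyridine directly on cells. At that strength the ferrous signal keeps climbing, probably because damaged cells leak reductants, and you would overestimate conversion. Keep the NaOH, since 10–20% pyridine reads fairly steadily with it present.

Using deoxygenated reagents without ferricyanide, resuspend each pellet in 600 µL of 10% pyridine in 0.2 M NaOH. After 1–2 minutes, spin hard. Combine 500 µL supernatant with 125 µL PBS and 375 µL of your reagent, reaching 20% with the cells gone. Seal inside the glovebox, then scan.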